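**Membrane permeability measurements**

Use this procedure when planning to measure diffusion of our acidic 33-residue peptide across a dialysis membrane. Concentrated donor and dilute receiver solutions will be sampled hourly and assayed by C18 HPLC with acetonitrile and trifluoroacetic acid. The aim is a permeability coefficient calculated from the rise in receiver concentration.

1. Follow donors and high standards with blanks. Such a peptide reportedly carries over despite gradients reaching 98% acetonitrile, and residue could mimic transport.
2. If peptide appears, run blanks until clean, then retest with 75 µg/mL protamine in the top standard. This is one serviceable way to reduce carry-over.
3. If carry-over becomes negligible, with clear mixtures and resolved peaks, spike all standards and withdrawn aliquots so that they are treated alike. Confirm recovery in one aliquot. Otherwise, try needle washes.
4. Calculate permeability only from receiver series that began after a clean blank.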